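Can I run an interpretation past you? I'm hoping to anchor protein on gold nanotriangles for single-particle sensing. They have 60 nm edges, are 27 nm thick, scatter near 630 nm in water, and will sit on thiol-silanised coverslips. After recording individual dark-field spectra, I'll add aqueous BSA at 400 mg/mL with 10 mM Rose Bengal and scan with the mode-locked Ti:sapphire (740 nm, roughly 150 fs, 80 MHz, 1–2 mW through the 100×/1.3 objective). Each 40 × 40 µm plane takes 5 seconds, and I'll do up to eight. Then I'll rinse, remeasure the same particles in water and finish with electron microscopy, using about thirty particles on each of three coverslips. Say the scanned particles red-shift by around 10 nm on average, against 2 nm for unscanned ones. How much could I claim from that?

Let me start with what moves the peak. Protein has a higher refractive index than water, so leaving it near the gold gives a red shift, and 10 nm is reasonable for a thin coat or small deposits at the tips. You measure the same particles in water both times, which removes differences in starting shape and bulk medium. The unscanned particles also see the BSA and dye, so their 2 nm accounts for adsorption and rinsing. That leaves about 8 nm due to scanning.

I do wonder whether the pulses could reshape the gold. You have about 12–25 pJ per pulse, or roughly a few mJ/cm² at the focus. Although 740 nm is well to the red of the resonance, that could heat a particle sharply for a moment, so I wouldn't rule out some tip rounding.

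Which way would that push, though? A heated triangle becomes blunter and more compact, which shifts its resonance to the blue. To mimic your result, the particles would have to become sharper or flatter, or fuse with neighbours. Heating doesn't favour the first two, and isolated, anchored particles have nothing to fuse with. Any rounding would therefore hide part of the protein signal, and it can't plausibly explain the red shift.

Meanwhile, two-photon excitation of Rose Bengal in such concentrated BSA gives you a ready route to cross-linked protein that survives rinsing. Your planned microscopy will show the tip shapes and where the deposit sits, which an average shift can't tell you. I'd report the scanned-minus-unscanned difference for each coverslip, treating those as your three replicates.

If all three agree, you can claim that scanning immobilises protein on or immediately around the nanotriangles, giving a net red shift of about 8 nm beyond passive adsorption.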